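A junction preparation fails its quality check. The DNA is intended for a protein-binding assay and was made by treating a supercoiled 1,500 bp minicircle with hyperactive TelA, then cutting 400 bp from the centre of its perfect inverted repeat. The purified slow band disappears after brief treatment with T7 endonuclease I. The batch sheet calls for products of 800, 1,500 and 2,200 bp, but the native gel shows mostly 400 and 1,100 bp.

Most people would first remake the batch, but a good replacement will probably look the same. The batch sheet assumes cleavage of two opposing strands. When hyperactive TelA builds a junction at a perfect inverted repeat, even mild T7 endonuclease I treatment mainly releases separate arms, as though every strand had been severed.

Correct the acceptance criteria instead. Take the distances from the repeat's centre to the ends, here 400 and 1,100 bp, as the principal products. List their sum and their doubles as minor products.

Before accepting the batch, run an aliquot without nuclease, since normal TelA resolution leaves fragments of those same two lengths. Also treat unreacted, linearized minicircle with the nuclease to see whether the repeat itself is cut. If neither lane contains arms, your result is consistent with junction DNA.

Redesigning the centre to be asymmetric is an unreliable fix, because one such site can yield either paired or single arms. This guidance rests on qualitative gels from a single system, and overdigestion has not been ruled out. A nuclease titration will show how dose affects your material.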